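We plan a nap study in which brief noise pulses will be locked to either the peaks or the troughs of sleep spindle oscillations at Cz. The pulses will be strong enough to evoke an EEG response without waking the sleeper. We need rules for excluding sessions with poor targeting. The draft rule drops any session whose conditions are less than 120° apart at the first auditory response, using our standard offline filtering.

Each epoch will contain an ongoing spindle, a pulse timed to it, and a response evoked by that pulse. Phase must be estimated from this mixture, and after a sound the answer can depend on the estimator. With loud sounds locked to opposite phases of frontal alpha, zero-phase filtering gives means that are on target at onset but nearly aligned about 60 ms later. Causal estimates remain nearly opposite. Spindles and gentler sounds need not follow that pattern, but if they do, the draft rule would discard correctly targeted sessions. We therefore replace it with the following procedure.

1. We will remove trials with recording artifacts, determine each sleeper's spindle frequency, and fix the response latency from the average of both conditions.
2. We will obtain zero-phase estimates at onset and at that latency by forward and backward band-pass filtering followed by the Hilbert transform.
3. On the same trials, we will obtain causal estimates with the endpoint-corrected Hilbert transform. A raw window ending at each time will be Fourier transformed, its negative frequencies zeroed and its positive frequencies doubled. We will multiply by the complex response of a causal band-pass, invert, and take the last sample's angle. Adapting the alpha recipe, the band will span 0.75 to 1.25 times the spindle frequency.
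4. We will tabulate circular means and their separation for both methods at both times. Agreement throughout will indicate that the choice of method matters little for these data.
5. We will present poststimulus phases side by side under their method names, without designating either as the spindle's actual phase.
6. We will assess targeting only at onset, with a tolerance chosen for this study of 30° between each condition's mean and its target.

A session that misses this tolerance under both methods will be excluded, and one that misses under only one will have its signal quality and markers reviewed. Every session that passes under both will be retained, however close its conditions appear afterward.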